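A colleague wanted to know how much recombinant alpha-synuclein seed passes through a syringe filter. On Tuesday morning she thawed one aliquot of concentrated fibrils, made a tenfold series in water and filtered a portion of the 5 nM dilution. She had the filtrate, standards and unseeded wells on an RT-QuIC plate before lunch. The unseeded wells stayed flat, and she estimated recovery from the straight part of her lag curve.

Reading lags straight off a curve can mislead when standards and samples differ in diluent or freezing history. Fibrils frozen after dilution in water can seed sooner, especially weak dilutions frozen repeatedly. Cerebrospinal fluid appears to prevent that change, but can itself speed or slow seeding.

Here, however, everything was diluted in water from one aliquot and plated the same morning, so neither problem arises. Her analysis is sound. She should keep her fit of lag against log concentration, divide the filtrate's estimate by 5 nM and report that recovery.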